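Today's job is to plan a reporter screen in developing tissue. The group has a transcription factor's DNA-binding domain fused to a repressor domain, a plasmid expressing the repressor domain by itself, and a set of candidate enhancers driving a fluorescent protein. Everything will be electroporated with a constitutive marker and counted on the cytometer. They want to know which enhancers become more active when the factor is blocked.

What would an irrelevant enhancer do here? It might well climb two- to fourfold with the fusion, despite the repressor-only control, while an enhancerless plasmid stays too dark to show it. That range rests on little evidence, so I must measure our own. I will add an enhancer with countable signal from an unrelated cell type, outside the factor's control, under both effectors. For each reporter, F is the mean percent positive with fusion divided by that with repressor alone. A significant rise counts as specific only if F(candidate)/F(reference) clearly exceeds 1 in both of two independent experiments.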